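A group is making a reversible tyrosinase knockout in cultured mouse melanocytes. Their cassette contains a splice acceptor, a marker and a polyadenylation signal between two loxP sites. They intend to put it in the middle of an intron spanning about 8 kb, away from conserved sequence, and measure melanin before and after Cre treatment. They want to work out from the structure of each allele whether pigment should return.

Before excision, the cassette intercepts the transcript, so pigment falls. Afterwards, one 34 bp loxP remains, and recovery depends on its surroundings. In a fungal intron of about 50 bp, it necessarily crowds the splice signals and can impair function, which favours insertion just upstream of the start codon. Here, 8 kb divided by two puts it about 4 kb from either end, so that crowding is absent. The group should keep the intronic design and expect pigment to return. Reports on scar tolerance vary, so they should compare genotyped excisants with unedited cells.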